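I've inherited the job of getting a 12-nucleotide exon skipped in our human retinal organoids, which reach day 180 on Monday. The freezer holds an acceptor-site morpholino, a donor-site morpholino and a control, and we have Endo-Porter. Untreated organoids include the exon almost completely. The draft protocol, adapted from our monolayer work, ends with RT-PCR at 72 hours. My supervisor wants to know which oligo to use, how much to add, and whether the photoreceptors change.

The harvest date is what most needs changing. In monolayers I'd expect an early peak and a decline, but in mature organoids skipping can climb all month. At 72 hours I could discard a good oligo or talk myself into a harmful dose.

First, I'll rank the two oligos in a short concentration series. They may separate only at concentrations I would never use for long culture.

Second, I'll choose the working concentration from lactate dehydrogenase release, starting near 10 µM even if the skipped band is barely visible. More oligo improves early skipping, but toxicity tends to rise from around 25 µM.

Third, I'll compare one dose with four weekly doses, each with age-matched organoids receiving control oligo on the same schedule. I'll log medium changes, since they determine how long a single dose stays available.

Fourth, I'll harvest weekly through day 28 and calculate percent skipping as 100 × skipped / (skipped + full-length). My rough expectation at the end is a third for the single dose and somewhat over half for repeats. If I need more, extra weeks or doses come before extra concentration. If the last harvest is highest, I haven't found the peak, and locating it would take longer sampling.

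Fifth, I'll confirm by qPCR for the exon-containing transcript. With our nearly complete baseline inclusion, its percentage loss should roughly equal percent skipping, provided total transcript holds steady. I'll measure total transcript and protein too.

Finally, I'll examine the photoreceptors at four weeks or later. Even an in-frame skip can reduce protein without reducing mRNA, so I need a knockdown of all isoforms for comparison before blaming the exon itself.

The slow rise rests on narrow evidence that says nothing beyond a month. My weekly samples will show whether it applies to this exon and line.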